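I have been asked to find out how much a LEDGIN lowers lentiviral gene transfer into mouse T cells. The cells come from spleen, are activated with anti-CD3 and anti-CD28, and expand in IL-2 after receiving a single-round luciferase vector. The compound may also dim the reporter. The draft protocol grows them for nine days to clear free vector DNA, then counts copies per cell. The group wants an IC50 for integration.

Nine days of growth worries me. In human primary T cells, cells expressing an HIV reporter appear to be outgrown while silent proviruses persist. My vehicle wells could lose copies that treated wells keep, flattening or inverting the curve whichever PCR I use.

So I will take the IC50 from day 3. Free DNA is still present then, so I need an integration-specific assay. Mice lack Alu, so I will validate a nested B1-LTR qPCR, normalized to a single-copy gene. I will fit treated copies divided by vehicle copies. Dividing vehicle-normalized luciferase per unit protein by that ratio gives expression per provirus.

I will resample the same cultures on day 7 and calculate retention, R, as day 7 copies divided by day 3 copies. If R(dose)/R(vehicle) climbs with dose, late counts overstate residual integration by that factor. Raltegravir at matched IC50 multiples will show what reduced integration alone looks like.

The outgrowth is inferred from a few human donors and may not apply here. Similar retention across doses would justify a later harvest.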